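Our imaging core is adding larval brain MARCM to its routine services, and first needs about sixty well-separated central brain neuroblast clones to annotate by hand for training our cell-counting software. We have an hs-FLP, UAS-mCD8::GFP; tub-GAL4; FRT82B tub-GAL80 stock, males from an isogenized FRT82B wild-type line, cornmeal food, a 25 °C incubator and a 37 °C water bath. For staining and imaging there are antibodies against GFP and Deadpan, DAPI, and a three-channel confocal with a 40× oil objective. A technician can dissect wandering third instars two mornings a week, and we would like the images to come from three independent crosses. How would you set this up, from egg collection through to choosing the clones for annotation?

Your stocks suit standard MARCM, and the main thing to get right is clone density. Because tub-GAL4 is ubiquitous, the heat shock will also produce labelled glia, optic lobe cells and small neuronal clones. These could crowd a lineage, but they are easy to distinguish from a large Deadpan-positive neuroblast with attached progeny, and you can afford to pass over crowded examples. Leaky hs-FLP may add clones of uncertain age, which matters little for training a counter.

Inherited GAL80 delays labelling, but three days of growth should dilute it adequately. A single heat shock may slow development slightly, which selecting wandering larvae accommodates. Deadpan also marks mature intermediate progenitors in type II lineages, though their smaller size separates them from the neuroblast. Membrane GFP can blur the boundaries between packed cells, but DAPI supplies countable nuclei, and your objective should resolve them. I see no likely failure that calls for changing the usual method.

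Set up three separate crosses, each with about thirty virgin MARCM females and fifteen FRT82B males. Collect eggs on cornmeal for four to six hours at 25 °C, five days before each dissection morning. About 48 hours after laying, immerse the vials at 37 °C for an hour, with the food below the waterline, then return them to 25 °C. Dissect wandering larvae of either sex, fix the brains in 4% formaldehyde for twenty minutes, stain for GFP and Deadpan with DAPI, and mount with spacers. Start with fifteen to twenty brains per cross, although the yield is hard to predict exactly. Acquire sequential channels at roughly 0.2 µm per pixel and 0.5 µm steps. Annotate about twenty central brain clones per cross, across a range of sizes, each with one large Deadpan-positive neuroblast, all its cell bodies within the stack, and no contact with another labelled cluster.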